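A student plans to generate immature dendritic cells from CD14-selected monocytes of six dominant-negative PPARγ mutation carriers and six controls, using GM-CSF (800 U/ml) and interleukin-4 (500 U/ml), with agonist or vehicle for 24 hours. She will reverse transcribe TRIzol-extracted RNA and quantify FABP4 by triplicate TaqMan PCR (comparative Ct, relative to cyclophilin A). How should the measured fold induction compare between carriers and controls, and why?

Monocytes cultured with GM-CSF and interleukin-4 rapidly upregulate PPARγ, and FABP4 is a direct, highly responsive target, so agonist should induce it strongly in controls. Carriers have one normal allele, but their mutant protein interferes with the remaining receptor, by competing for response elements or sequestering cofactors, depending on the mutation.

You might wonder whether the agonist also shifts cyclophilin A. A one-cycle shift would distort fold induction twofold, whereas FABP4 induction is likely to be roughly tens of fold or more. To create or erase a large group difference, this usually stable transcript would have to move severalfold, and differently between groups. That is unlikely, and her raw Ct values at equal RNA input would reveal it. A high dose of a potent agonist can also partly rescue some ligand-binding mutants, but that would more likely narrow the gap than close it.

She should therefore see markedly lower fold induction in carriers, probably with some residual response, when each donor is compared with their own vehicle sample. This would reflect impaired PPARγ-dependent transcription, although the comparison alone would not separate dominant-negative interference from the loss of one functional allele.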